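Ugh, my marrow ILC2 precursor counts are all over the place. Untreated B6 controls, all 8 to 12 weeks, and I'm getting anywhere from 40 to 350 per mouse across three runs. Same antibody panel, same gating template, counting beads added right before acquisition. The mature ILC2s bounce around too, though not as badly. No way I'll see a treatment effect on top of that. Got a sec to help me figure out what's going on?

My best bet is variable cell recovery plus too few events in the gate. Beads added just before acquisition correct for the volume acquired, but can't account for losses during harvest, lysis or washing. Those losses would move both populations, and counting noise would hit the rarer precursors harder.

Check the raw events in your existing files first. Twenty events carry about 22% sampling error, versus 10% for 100, so this alone is unlikely to explain a ninefold spread unless you're collecting only a handful. Then plot precursors per mouse and as a fraction of live CD45⁺ cells, grouped by run. Steady frequencies with swinging totals point to recovery or beads. Frequencies that shift by run suggest staining or gating, since a fixed template can clip dim CD127 on a weaker day. Split by sex too, because androgens affect marrow ILC2 precursors.

If you gate on α4β7, reanalyse without it and see whether the counts tighten. It falls as IL-17RB appears, so that gate can cut through late committed precursors. If your panel allows, count those as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL-18Rα⁺ PD-1⁻ IL-17RB⁺.

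Next time, take both femurs and tibias, harvest identically and keep everything cold. Time the red cell lysis, say one minute in ACK. Count the whole suspension before staining, stain a fixed 5 to 10 million cells, and acquire enough for at least 100 precursor events, scaling up if needed. Multiply their frequency among live leukocytes by the total live leukocyte count. Keep the beads as a cross-check, vortexing well and reverse pipetting them, and check your gates against FMOs each run.

Before treating any mice, split one marrow suspension into three and process each separately. Disagreement beyond counting error implicates processing or acquisition, while agreement points to harvest, day or mouse differences. Comparing left and right legs tests the harvest, and a frozen reference aliquot in each run helps reveal staining drift.

If it stays noisy, make frequency your main readout, balance sex-matched treated and control mice within every run, and include run in the analysis.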